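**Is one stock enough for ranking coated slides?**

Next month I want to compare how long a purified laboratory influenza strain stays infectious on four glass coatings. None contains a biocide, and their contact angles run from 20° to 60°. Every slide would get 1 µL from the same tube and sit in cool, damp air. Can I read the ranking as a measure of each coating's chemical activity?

**Best answer:** You need another control. Expect roughly five- to tenfold shorter survival at 20° than at 60°, but those drops also cover different areas. Even on uncoated glass, ten times the area cuts survival about fivefold.

Photograph the footprints and report concentration × volume / area. Using a low-risk surrogate on your two extremes, compare identical drops with drops adjusted to equal units per area, recording drying times and recovery once dry. If the adjusted drops still differ and recovery is equal, report a drying or material effect. Until then, leave chemical activity out of your conclusions.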